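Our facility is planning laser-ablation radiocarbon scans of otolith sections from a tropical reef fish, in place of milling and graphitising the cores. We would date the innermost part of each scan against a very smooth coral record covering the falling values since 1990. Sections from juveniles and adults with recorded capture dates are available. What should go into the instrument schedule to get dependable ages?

Reserve time for 8 to 10 local age-0 otoliths and adult edges spanning your fishes' birth years. Even a very smooth coral record can sit above what local fish incorporate, making cores date late and ages come out low on any instrument.

Date each sample to the midpoint of its formation and subtract the coral value from its Δ14C. Divide the mean difference and its confidence limits by the absolute slope. A negative answer means underestimated ages. Use the coral if the error is within about a year and does not drift. Failing that, try calibrating against local known-age otoliths.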